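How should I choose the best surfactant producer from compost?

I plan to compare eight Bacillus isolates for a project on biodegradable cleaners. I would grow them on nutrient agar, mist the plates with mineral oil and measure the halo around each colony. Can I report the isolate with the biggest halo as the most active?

Test colony extracts too before you name a winner. Among staphylococci on 1.5% tryptic soy agar, an S. aureus strain can have a smaller halo than S. epidermidis yet give the more active extract. That happens with 24-hour halos and rinsed 18-hour colonies. It is unproven for Bacillus on nutrient agar, so use this procedure as a starting point to check whether your rankings agree.

Spot 5 µL of overnight culture on parallel plates, using three independent cultures per isolate. Mist one set at 24 hours, photograph immediately and measure the halos. From unsprayed plates, take water-rinsed 18-hour colonies and vortex each for 10 seconds in 500 µL of sterile water. Also suspend unrinsed 24-hour colonies, matched by optical density, to control for handling.

Put 20 µL of each suspension on Parafilm M beside water and 1% SDS controls, and measure the diameters after one minute. A wider drop means more activity.

Rank the isolates once by halo and once by drop. If the leaders differ beyond replicate error, take both forward and state which assay each won.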